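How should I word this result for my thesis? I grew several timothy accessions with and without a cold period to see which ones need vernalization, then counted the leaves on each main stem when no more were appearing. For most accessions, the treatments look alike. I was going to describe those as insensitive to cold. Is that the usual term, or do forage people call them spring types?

Final leaf number in timothy often barely moves even when cold strongly accelerates heading or is required for it. Write "undetermined" for now. To settle it, follow chilled and unchilled plants for about 100 days under 16-hour days, noting when and whether each heads. Score tillers as vegetative, elongating or generative, since a stem can extend without flowering. Use "cold-requiring" if only chilled plants head, "facultative" if chilling advances or increases heading, and "unresponsive" if both head equally well. Always give the daylength, because northern types that require cold at 16 hours can flower unchilled at 20.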